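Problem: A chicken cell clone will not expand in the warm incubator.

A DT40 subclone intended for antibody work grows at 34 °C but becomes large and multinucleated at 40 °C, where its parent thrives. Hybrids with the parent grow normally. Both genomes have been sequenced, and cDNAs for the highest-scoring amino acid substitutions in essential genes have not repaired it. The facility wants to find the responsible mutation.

Reopen the variant list with truncations included and the essentiality filter switched off. The clone may have completely lost a protein that it can do without in cooler culture. A search for unstable essential proteins would miss that gene, and dispensability at 37 °C does not establish dispensability at 40 °C.

Collect the clone's own homozygous or hemizygous coding and canonical splice variants. Next, compare DNA, tubulin and actin staining after about a day at each temperature. If chromosomes separate but cells do not, prioritize cytokinesis genes, followed by those in adjacent cytoskeletal processes. Keep genes with paralogs, which may not substitute. Test the closest matches by cDNA rescue, with mutant cDNAs as controls. Untested missense candidates that fit the defect still deserve places, since heat-labile proteins are a common cause.

Such nulls are documented in mouse cells, but the evidence is narrow and gives no frequency or threshold for chicken cells. Check by making a parental knockout at 34 °C, comparing growth at 34, 37 and 40 °C, and restoring expression.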